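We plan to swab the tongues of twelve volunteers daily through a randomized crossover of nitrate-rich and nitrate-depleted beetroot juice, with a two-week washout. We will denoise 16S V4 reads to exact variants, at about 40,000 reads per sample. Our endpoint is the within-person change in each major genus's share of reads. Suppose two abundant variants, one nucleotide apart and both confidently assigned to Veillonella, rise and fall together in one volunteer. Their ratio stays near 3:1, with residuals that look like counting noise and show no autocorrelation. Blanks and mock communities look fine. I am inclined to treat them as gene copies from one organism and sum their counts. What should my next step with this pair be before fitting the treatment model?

Two abundant variants differ by one nucleotide and hold a 3:1 ratio in one person. Veillonella typically carries about four ribosomal operons, so three copies of one version and one of another would produce just this pattern. Separate strains would more likely drift, leaving runs in the residuals, although tightly coupled strains remain possible.

Could the minor variant have arisen during amplification or sequencing? A quarter of the pair's reads is far more than ordinary error should produce, and your mock communities behave well. Even if it were an error, those reads would still have come from Veillonella molecules. Contamination is also a poor fit, given clean blanks and a genus that is normally abundant on tongues.

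After denoising, each variant receives a genus label, and both are confidently Veillonella. Their counts then enter the Veillonella total, which is divided by all retained reads in the sample. If they come from one organism, both go into that numerator and denominator. If they come from two strains, exactly the same thing happens. For example, 3,000 and 1,000 reads out of 40,000 contribute ten percent under either explanation.

Multiple gene copies do make read share differ from cell share, but you defined your endpoint as read share, so no correction is needed. The distinction would matter if you were counting organisms for richness or following strains through the washout. Your treatment model does neither, so culturing or longer reads could not change its input.

Your next step is simply to sum both with all the other Veillonella variants in the ordinary genus aggregation, then fit the planned crossover model. The pair needs no special merging rule or further check. I think one organism is the likeliest explanation, though it remains an inference, and I am as sure as the arithmetic allows that your treatment estimate will be the same either way.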